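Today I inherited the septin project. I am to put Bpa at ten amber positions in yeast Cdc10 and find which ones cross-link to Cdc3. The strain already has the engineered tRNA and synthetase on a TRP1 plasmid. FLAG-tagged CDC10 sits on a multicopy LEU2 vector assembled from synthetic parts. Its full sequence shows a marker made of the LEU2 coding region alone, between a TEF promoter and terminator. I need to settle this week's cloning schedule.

Seeing LEU2 in a Bpa experiment makes me pause. Markers taken from the native locus can bring along an upstream leucine tRNA gene. In pESC-LEU it begins 463 nucleotides before the start codon and is reported to hinder Bpa incorporation badly. With that vector, I would cut out the HpaI–SfoI segment before making any mutants.

My marker, though, is just the coding region behind a TEF promoter. The native upstream DNA, where the tRNA gene lies, was never included. The concern is about that neighboring gene, so selecting on medium without leucine is no reason to alter anything. I will use the backbone as it is.

That means mutagenesis can start tomorrow, with one amber codon per construct and the parent kept as a control. I will grow the first few with and without 0.5 mM Bpa and compare full-length Cdc10. Then I will check that a known interface position gives a shifted band only with both Bpa and 365 nm light. If those controls behave, I will finish the panel.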